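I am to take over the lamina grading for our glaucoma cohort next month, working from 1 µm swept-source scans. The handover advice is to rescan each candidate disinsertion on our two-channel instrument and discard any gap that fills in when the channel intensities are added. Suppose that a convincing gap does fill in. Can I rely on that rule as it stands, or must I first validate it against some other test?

Yes, I can rely on it. Ordinary OCT detection is sensitive to polarization, so it sometimes overlooks returning light and draws a dark band beside the lamina, even through several slices and en face. Adding the channel intensities removes that band. An actual absence of tissue would not fill in.

Scleral collagen probably causes the polarization change, though another birefringent tissue might. The correction works in either case, so I needn't resolve that. Nor would our other conventional scanner be a useful referee, as it could show the same band.

What I do need is to carry out the procedure properly. I'll balance the two reference powers and pinpoint the original gap in |E1 + E2|², formed from the complex signals, to be sure of my slice. Then I'll read the same spot in the polarization-independent |E1|² + |E2|², in section and en face.

I'll discard gaps that fill and accept those that persist without a vessel shadow. Any I can't rescan will go down, with the device name, as suspected disinsertion with birefringence artifact not excluded.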